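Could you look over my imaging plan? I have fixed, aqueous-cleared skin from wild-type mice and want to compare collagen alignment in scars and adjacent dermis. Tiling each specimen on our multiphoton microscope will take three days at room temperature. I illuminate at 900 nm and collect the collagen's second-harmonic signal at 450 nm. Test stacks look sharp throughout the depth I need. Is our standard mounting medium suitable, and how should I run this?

Your standard medium is suitable. A three-day run would concern me if the signal came from GFP, which bleaches and fades on standing, making late tiles look poorly labeled. For that I would add 1% (w/w) EDTP (Quadrol) to the medium, gel and bath. Your signal, however, is second-harmonic light, a scattering process arising from collagen's ordered structure. There is no fluorophore to preserve, so go ahead as usual.

1. Equilibrate the skin fully, mount it without stretching, and seal the chamber against evaporation.
2. Choose a power that gives clear fibers without tissue damage or detector saturation, and use the same settings for scar and dermis.
3. Use circular polarization at the sample, since linear polarization favors some fiber directions.
4. Acquire tiles with about 10% overlap, correct uneven illumination and stitch them.
5. Calculate local fiber orientations with a structure tensor, and summarize their spread in scar and dermis at matched depths.

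Compare the two regions within each animal, treating the mouse as the unit of replication.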